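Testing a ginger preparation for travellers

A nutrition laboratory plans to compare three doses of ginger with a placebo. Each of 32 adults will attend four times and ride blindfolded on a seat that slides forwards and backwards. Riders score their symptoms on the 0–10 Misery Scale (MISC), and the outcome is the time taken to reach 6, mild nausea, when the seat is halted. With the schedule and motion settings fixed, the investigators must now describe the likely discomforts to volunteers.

The description should list vomiting as expected. Although 6 looks comfortably short of retching (9) and vomiting (10), the scores rank symptoms without timing them. A rider can pass through the remaining grades in under half a minute, even after a long steady spell.

Calculate expected cases as participants × risk. Over four visits, allow for about a quarter of people to retch or vomit: 32 × 0.25 = 8. Give the ginger no credit in advance. Because the evidence is thin and comes from young, susceptible adults, arrange basins and cleaning for as many as half.

If that is unacceptable, redefine the endpoint as the first score of 5 or more, or 4 for greater caution. These earlier stops are untested and may not prevent every case. Under either design, riders should announce changes at once, and a level score never justifies a longer ride.

Pilot the chosen endpoint, observing beyond the halt and counting cases per rider and per visit. No cases among n riders still allows a risk near 3/n.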